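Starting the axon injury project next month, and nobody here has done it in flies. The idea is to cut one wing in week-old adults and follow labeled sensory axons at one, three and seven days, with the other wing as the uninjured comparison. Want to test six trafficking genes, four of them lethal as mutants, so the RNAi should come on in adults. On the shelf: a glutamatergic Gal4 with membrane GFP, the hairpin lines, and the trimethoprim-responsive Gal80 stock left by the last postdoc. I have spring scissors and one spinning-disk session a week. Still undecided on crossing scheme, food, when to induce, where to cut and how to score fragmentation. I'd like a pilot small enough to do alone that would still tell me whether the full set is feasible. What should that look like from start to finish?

Pilot a control hairpin, one lethal gene's hairpin and UAS-WldS as a protected control. Your main risk is early RNAi, since trimethoprim-stabilized Gal80 may only partly repress Gal4 at 25°C. Cooler rearing can tighten repression, though drivers vary. Order tub-Gal80ts now as a fallback.

1. Check chromosomes and combine Gal80 with the GFP driver, allowing four to six weeks. Cross virgins to each UAS line on 1 mM trimethoprim food and rear at 18°C until eclosion, about three weeks.

2. Examine late pupal and newly eclosed wings. GFP should be off or faint. It can miss leaky RNAi, so also compare day 1 climbing and, where visible, axon integrity with controls. If GFP is bright or knockdowns are already impaired, switch to Gal80ts, rearing at 18°C and inducing at 29°C.

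3. Move new adults to plain food at 25°C for seven days, confirming that axons become clearly labeled.

4. Cut one wing halfway along, through the anterior vein, using eight flies per genotype per time point. Cell bodies proximal to the cut retain intact axons, so count them.

5. At one, three and seven days, mount both wings in halocarbon oil and immediately image the same proximal L1 region. Stagger cohorts so all three fall on your microscope day, and split the 72 flies over two sessions.

6. Score blind as intact, beaded, fragmented or cleared, with flies as replicates.

Expand if severed control axons fragment by day three, WldS axons persist, and uninjured knockdown wings stay healthy. Verify knockdown before trusting a negative, since stable proteins may need longer induction.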